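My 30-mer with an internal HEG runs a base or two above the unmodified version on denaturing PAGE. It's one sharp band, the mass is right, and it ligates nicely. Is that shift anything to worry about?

No, that shift is what you'd expect. HEG adds about three nucleotides' worth of backbone length but only one phosphate charge, so it increases drag more than it increases the pull through the gel. Running a base or two slow is normal, and the exact offset varies with gel percentage and sequence.

One sharp band, the correct mass and good ligation together are strong evidence that you have the right oligo, so carry on without further purification or checks.

Expect the ligated product to run slightly slow too, although the offset is usually less obvious on a longer strand. Keep a lane of the unligated HEG oligo as your marker, since it's a better reference than a standard ladder when you're choosing which band to cut.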